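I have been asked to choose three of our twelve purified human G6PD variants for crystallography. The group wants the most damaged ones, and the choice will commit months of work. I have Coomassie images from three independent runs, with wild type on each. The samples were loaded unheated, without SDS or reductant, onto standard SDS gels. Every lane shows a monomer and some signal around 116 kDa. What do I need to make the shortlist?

Above all, I must measure the top, middle and bottom dimer bands separately, because excess top band signals damage. Active wild type falls apart on these gels to about 70% monomer. Variants with impaired structural NADP+ binding persist as a slow, dysfunctional dimer, so choosing the lanes with the least dimer could discard exactly the proteins we want.

Once I have confirmed that the incubations matched, I will subtract background and divide each band by the sum of the three dimers and the monomer in its lane. Each fraction gets a one-way ANOVA with Dunnett's test against wild type. Variants with raised top dimer and lowered monomer make the shortlist, largest top fraction first, although support for that ordering is thin. Those resembling wild type stay tied until I have specific activity and thermostability.

Laboratories have had mixed results with this pattern, so it needs checking on our proteins. Before anyone sets up crystal trays, I want to see the shift vanish after full denaturation, low activity in an assay, and loss of tetramer by size-exclusion chromatography.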